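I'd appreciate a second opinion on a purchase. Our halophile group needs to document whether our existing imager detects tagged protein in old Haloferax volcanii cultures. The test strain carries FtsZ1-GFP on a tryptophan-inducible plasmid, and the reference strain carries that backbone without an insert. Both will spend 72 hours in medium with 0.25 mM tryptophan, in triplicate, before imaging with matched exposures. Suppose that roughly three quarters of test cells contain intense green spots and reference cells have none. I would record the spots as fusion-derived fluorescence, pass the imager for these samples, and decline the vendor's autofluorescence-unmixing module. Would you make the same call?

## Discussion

What is the straightforward reading? Bright spots appear only in the strain carrying GFP, so they come from the fusion. What would have to be true for that to be wrong?

Could old Haloferax cells glow on their own? Native fluorescence is a reasonable worry in aged cultures, and salty medium can leave deposits. But the reference has the same backbone, age, tryptophan and exposure. Native granules or medium artifacts should appear there too. It has no spots across three cultures.

Could extra FtsZ1 stress the cells into making a fluorescent material that the reference lacks? That is the best alternative I can find. Excess FtsZ1 can disturb division. But it would have to create intense green bodies in most test cells, with none in equally old controls. I have no specific reason to expect that. GFP is a much simpler explanation.

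Might high salt or low oxygen prevent GFP from maturing? Either could weaken the signal, which would matter if you saw nothing. Neither explains bright spots confined to the tagged strain. The quarter without spots could easily reflect variable expression or cell condition.

Could the spots be aggregates or cleavage products? Yes, especially after 72 hours. That would matter if you called them functional division structures. You are only calling them fusion-derived fluorescence, which would still be true.

Would unmixing add anything? It helps when background overlaps the signal enough to confuse detection. Your matched comparison would show that the existing imager already separates the two strains clearly.

Yes, I would make the same call, with high confidence. Record the spots as fusion-derived, pass the imager for these samples, and decline the module.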